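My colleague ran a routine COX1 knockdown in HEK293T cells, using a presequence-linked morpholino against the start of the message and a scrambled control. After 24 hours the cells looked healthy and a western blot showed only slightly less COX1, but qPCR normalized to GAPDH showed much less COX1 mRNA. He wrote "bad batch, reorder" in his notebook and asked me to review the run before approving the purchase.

I would hold the order. He assumed that a reagent unable to cleave RNA must leave its abundance alone. Yet a COX1-blocking morpholino can cause a fast, large loss of that mRNA in cultured human cells, even though it causes none in isolated mitochondria. The modest blot change also fits, because existing protein disappears over days. I recommend repeating the work with the same batch.

First, confirm that the target lies within roughly the first 40 nucleotides, and titrate from about 2 µM with an endosomal delivery reagent. Label new mitochondrial proteins under emetine, looking for reduced COX1 synthesis by three hours.

Second, collect RNA at 4, 24, 48 and 72 hours. Compute 2^(−ΔΔCt) against GAPDH and against several untargeted mitochondrial messages, and check mitochondrial DNA copy number. A drop under both normalizations with steady DNA supports selective loss. Base that judgment on the first 48 hours, since other messages can sag later.

Third, add a morpholino that binds around nucleotide 200, and verify that translation continues. It should leave the mRNA alone. His scrambled control cannot distinguish binding from blocking.

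Fourth, give thiamphenicol alone and alongside the blocker, reading out both synthesis and RNA. If the drug lowers the message and the internal morpholino does not, abundance probably depends on translation here. The combination may deepen the loss. However, ribosome inhibitors lower this mRNA in some labs and raise it or leave it unchanged in others, for unknown reasons. An absent drug effect would not condemn his batch.

Finally, if he examines ribosome-bound RNA, he should harvest early and divide its fold change by that of the input, or depletion will inflate the loading defect.

Evidence for the depletion rests on one cell line, so he needs his own estimate of its size and a separate measurement for any other target. He should not claim degradation without measuring half-life.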